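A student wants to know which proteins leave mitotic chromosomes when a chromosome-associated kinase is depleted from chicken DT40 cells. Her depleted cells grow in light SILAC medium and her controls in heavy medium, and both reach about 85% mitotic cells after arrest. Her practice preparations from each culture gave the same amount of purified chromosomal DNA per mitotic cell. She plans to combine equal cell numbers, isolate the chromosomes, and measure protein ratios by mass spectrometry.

**1. When would combining cells before isolation give misleading ratios?**

It misleads when a depletion makes chromosomes fragile, as condensin loss appears to. Weakened chromosomes can be lost preferentially even in a shared tube, so their proteins all look depleted, and histone normalization may not repair the data. Such samples need separate isolation and mixing by equal DNA mass before normalization.

**2. Does that concern apply to her cells?**

It does not. Both cultures yielded the same chromosomal DNA per mitotic cell, so their chromosomes survive purification comparably. Equal numbers of cells will therefore contribute about equal amounts of chromosomes. Her plan is sound, and it has the advantage that both populations share every handling error.

**3. How should she carry out the experiment and read it?**

She should mix equal cell numbers as planned and purify the chromosomes together. For each protein, she calculates R = light/heavy. After the routine check that core histones lie near one, she reports log2(R_protein/R_H4). A reproducibly negative value means that chromosomes carry less of that protein after kinase depletion.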